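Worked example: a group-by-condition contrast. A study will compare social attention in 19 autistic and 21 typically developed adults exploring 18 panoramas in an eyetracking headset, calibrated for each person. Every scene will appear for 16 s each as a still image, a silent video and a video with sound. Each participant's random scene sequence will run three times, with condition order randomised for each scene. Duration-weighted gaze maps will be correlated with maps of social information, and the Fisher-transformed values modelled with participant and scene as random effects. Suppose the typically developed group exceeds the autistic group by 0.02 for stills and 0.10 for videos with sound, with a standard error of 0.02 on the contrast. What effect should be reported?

Each correlation measures how closely a participant's gaze follows the social information in a scene, and the Fisher transformation puts these values on a scale better suited to linear modelling. The group-by-condition contrast is a difference of differences: it asks how much the gap between groups changes from stills to videos with sound.

People may look at different things on their second or third viewing, so could repetition produce that change? To bias the contrast, one condition would need to fall systematically earlier or later than another. Here, condition order is randomised for each scene, giving 342 sequences in the autistic group and 378 in the typically developed group. Each condition will come first, second and third about equally often in both. Even if the groups habituate differently, that effect is spread across conditions, so order is not a credible explanation for the interaction.

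The contrast is 0.10 − 0.02 = 0.08 Fisher z units. Dividing by the standard error of 0.02 gives a test statistic of 4.0. The approximate 95% confidence interval is 0.08 ± 1.96 × 0.02, or 0.04 to 0.12, with p < 0.001.

The result to report is a group-by-condition interaction in which the typically developed group's greater alignment of gaze with social information is 0.08 Fisher z units larger for videos with sound than for still images (SE 0.02, 95% CI about 0.04 to 0.12).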